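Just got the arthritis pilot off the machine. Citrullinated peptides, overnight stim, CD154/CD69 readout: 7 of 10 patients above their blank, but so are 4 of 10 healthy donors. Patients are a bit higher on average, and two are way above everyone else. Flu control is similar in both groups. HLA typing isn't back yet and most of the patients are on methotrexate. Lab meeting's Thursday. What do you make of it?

It's encouraging, but it doesn't yet show a difference between groups. Seven of ten versus four of ten gives a Fisher's p of about 0.37, and your two high patients may account for the higher mean. Similar flu responses argue against broad suppression by methotrexate, though it could still dampen autoreactive cells.

The weak point is "above blank", which a nonresponder can manage about half the time by chance. Rescore with a stricter rule, such as three times background and at least ten excess events for equal CD4 counts, plus a one-sided Fisher's test against each donor's blank at a 1% false discovery rate, and label it exploratory. Some healthy donors may stay positive, since they can have citrulline-reactive cells too.

The two high patients are your best lead. Check their plots, blanks, viability and run dates, and whether the responders are memory cells, if you stained for that. My guess is that they carry HLA-DRB1 shared epitope alleles, and an HLA imbalance could itself explain a group difference. Their anti-CCP status should already be in the clinical notes.

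On Thursday, show each donor's paired blank and stimulated values, then the subtracted frequencies with medians. Present it as a feasible assay with two candidate strong responders, HLA pending. Propose repeating those two from fresh vials with citrullinated versus native peptides and an HLA-DR blocking antibody, before expanding to HLA-matched controls and some untreated patients. Overnight CD154 can overcount responders even after subtraction. That varies between labs and may not apply with CD69 in the gate, so check by staining intracellular TNF, IL-2 and IFN-γ in the repeat and including your positive healthy donors.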